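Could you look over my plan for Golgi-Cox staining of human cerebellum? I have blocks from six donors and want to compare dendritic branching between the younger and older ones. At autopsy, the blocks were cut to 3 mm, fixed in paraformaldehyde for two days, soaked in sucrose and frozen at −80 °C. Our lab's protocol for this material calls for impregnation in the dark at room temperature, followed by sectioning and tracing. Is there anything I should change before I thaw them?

Impregnate the blocks at room temperature, as your protocol says. Temperature becomes a worry when brain has been frozen without fixation, because it digests itself on thawing and loses many stainable neurons in a warm jar. That material belongs in an ice-water bath for about 30 days. Your blocks were fixed before freezing, which has already halted that digestion. Chilling has no established benefit for them, and it would slow the filling of the branches you want to trace. Keep the incubation time the same for all six donors.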